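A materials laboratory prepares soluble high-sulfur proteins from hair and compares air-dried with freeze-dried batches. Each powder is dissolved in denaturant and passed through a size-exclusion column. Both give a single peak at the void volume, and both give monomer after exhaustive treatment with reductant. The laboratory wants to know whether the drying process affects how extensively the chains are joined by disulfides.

Consider a simplified chain attached to an aggregate by n disulfides, each broken independently with probability p. It elutes as monomer only when all are broken, so the monomer fraction is pⁿ.

At p = 0 this equals zero, and at p = 1 it equals one, regardless of n. Neither existing measurement can therefore reveal bond number. At p = 0.5, however, a quarter of doubly attached chains are free, against about 2% of chains with six attachments. The information lies in incomplete reduction.

Because p is unknown, scan it. Block free thiols, remove excess blocker, and treat both materials with 0, 1, 4, 10 and 30% β-mercaptoethanol at identical protein concentration, time and temperature. This exploratory range extends high because standard doses may leave sulfur-rich proteins linked. Quench by acidification, separate, and divide oligomer area by total protein area. Replicate at a dose where the reference gives both peaks.

Real bonds differ in accessibility, so do not solve for n. Report relative resistance to reduction, and verify that the ranking persists across informative doses.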